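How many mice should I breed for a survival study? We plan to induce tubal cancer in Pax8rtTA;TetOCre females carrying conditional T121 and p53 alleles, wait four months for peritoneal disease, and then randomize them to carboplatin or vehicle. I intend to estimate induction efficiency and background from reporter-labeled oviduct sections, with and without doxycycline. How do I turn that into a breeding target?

Extra breeding won't rescue this schedule. With that driver and T121, the thymus overgrows and impairs breathing, killing nearly all mice within about two months. You would have almost none to randomize.

Oviduct sections give no warning. The driver recombines in thymic epithelium without doxycycline even when the oviduct stays negative, which probably explains the overgrowth. Validation must cover organs the mutation could damage as well as those expressing the promoter.

Add thymus from both dosed and never-dosed reporter mice, co-stain for epithelium, and judge background against Cre-negative reporter littermates. If the epithelium is labeled, pilot the cancer genotype on and off doxycycline, comparing breathing and thymus weight with Cre-negative littermates. Undosed carriers can get sick too.

For the carboplatin question, recombine oviduct organoids in culture and graft them into the ovarian fat pad. With T121 plus one mutant and one deleted p53 allele, these can spread through the peritoneum of nude mice, which lack normal T cell immunity. Calculate your group sizes from a pilot of those grafts.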